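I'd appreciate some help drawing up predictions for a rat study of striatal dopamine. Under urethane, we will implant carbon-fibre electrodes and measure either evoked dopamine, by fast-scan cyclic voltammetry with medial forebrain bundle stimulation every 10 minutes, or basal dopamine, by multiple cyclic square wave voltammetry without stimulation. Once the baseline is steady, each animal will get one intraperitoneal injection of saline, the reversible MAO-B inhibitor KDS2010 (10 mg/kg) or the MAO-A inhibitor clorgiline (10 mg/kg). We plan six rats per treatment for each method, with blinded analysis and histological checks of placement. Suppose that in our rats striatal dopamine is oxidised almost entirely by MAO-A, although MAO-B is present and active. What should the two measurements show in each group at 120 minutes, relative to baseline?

I start with what happens to dopamine after reuptake: it is either repackaged into vesicles or oxidised. If MAO-A does nearly all the oxidation, clorgiline should enlarge the cytosolic and vesicular pools, giving more release per stimulus and more extracellular dopamine at rest. MAO-B can be active on other substrates without its inhibition changing either measurement.

I do wonder whether KDS2010's reversibility could hide an effect. The drug would have to clear or be outcompeted within two hours, which seems unlikely for a potent, brain-penetrant inhibitor at 10 mg/kg. More decisively, on your premise even complete, permanent MAO-B blockade would spare very little dopamine. An off-target rise would most plausibly need substantial MAO-A inhibition, and KDS2010 is highly selective for MAO-B. It could lower astrocytic GABA production, but I would expect any acute effect of that on dopamine to be small in healthy striatum.

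I also consider whether D2 autoreceptor feedback could cancel the clorgiline effect. It will restrain synthesis and release, but it is driven by the rise in dopamine itself, so I expect it to limit the increase without abolishing it, especially when the axons are driven electrically.

At 120 minutes, then, I predict that clorgiline will raise both the evoked peak and basal dopamine above baseline and above saline, though not necessarily by the same percentage. Saline animals should stay near 100% of baseline on both measures, perhaps with slight drift, and KDS2010 animals should look like the saline group on both.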